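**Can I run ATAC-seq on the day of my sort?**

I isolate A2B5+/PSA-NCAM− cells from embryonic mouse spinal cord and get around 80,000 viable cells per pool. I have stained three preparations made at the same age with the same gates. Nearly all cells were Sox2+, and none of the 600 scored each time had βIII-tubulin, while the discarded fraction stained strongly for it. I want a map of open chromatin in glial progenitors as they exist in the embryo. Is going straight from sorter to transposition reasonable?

**Best answer**

Young neurons can carry exactly the same A2B5+/PSA-NCAM− surface phenotype as glial progenitors, and where they do, no tightening of those gates separates the two. In E15 rat dorsal telencephalon, they outnumber the other selected cells by between three and four to one. People clear them by growing the cells for a week in serum-free bFGF medium on fibronectin/laminin and splitting twice, since the neurons stick and survive less well.

Your selected cells show no βIII-tubulin, with a working positive control. By the rule of three, 3/600 gives a 95% upper bound of about 0.5% neurons. Same-day processing is the right choice, and culture would only risk changing the chromatin you want to map.

1. Sort with your established gates into cold buffer, excluding dead cells and doublets. Save a small aliquot for your usual stain.
2. Count the cells and take the same number from every pool, typically 50,000.
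3. Pellet them gently, release nuclei in cold ATAC lysis buffer, and wash. Check that the nuclei are intact and free of clumps.
4. Incubate with Tn5 transposase for 30 minutes at 37°C, then purify the DNA.
5. Amplify with indexed primers for as few cycles as will give enough library. Clean up and look for a nucleosomal pattern in the fragment sizes.
6. Sequence paired ends and align. Remove mitochondrial reads, duplicates, poorly mapped reads and blacklisted regions.
7. Check enrichment at transcription start sites, call peaks, and retain those that reproduce across independent pools.

Include the staining counts when you write this up, because they support your claim that neurons contribute little to the peaks. They cover this tissue at this age, so stain again before moving to forebrain or older embryos.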